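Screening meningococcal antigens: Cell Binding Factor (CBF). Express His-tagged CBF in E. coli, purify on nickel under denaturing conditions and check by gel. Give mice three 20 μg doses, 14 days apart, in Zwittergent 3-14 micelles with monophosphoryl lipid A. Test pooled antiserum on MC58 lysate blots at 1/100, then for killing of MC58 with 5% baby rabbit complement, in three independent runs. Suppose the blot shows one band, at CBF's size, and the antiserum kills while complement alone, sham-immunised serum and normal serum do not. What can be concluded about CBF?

A serum bactericidal assay works because antibody bound to a living bacterium recruits complement, which inserts membrane attack complexes and kills the cell. The antibody must therefore reach its target on intact meningococci. A lysate blot exposes proteins from every compartment, so it reports on expression and specificity, while killing reports on accessibility and function.

Here the two readouts support each other. A single band at the expected size, even with serum as concentrated as 1/100, indicates that the response to MC58 proteins is directed mainly at CBF. Survival in complement alone excludes toxicity of the rabbit complement, and the inactive sham and normal sera exclude the adjuvant and pre-existing antibodies as explanations.

Denaturing purification might seem a concern, because the protein may not regain its native fold in detergent micelles. However, misfolding would tend to lose useful epitopes and produce a false negative. Since the serum kills, enough of the relevant epitopes were retained or restored.

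The conclusion is that CBF is expressed by MC58, is accessible to antibody at the cell surface, and, in this formulation, induces mouse antibodies that direct complement-mediated killing of that strain. The three runs establish that the activity of the serum pool is reproducible. CBF therefore passes the screen as a vaccine candidate, and the next stage is to measure titres against diverse strains and with human complement.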